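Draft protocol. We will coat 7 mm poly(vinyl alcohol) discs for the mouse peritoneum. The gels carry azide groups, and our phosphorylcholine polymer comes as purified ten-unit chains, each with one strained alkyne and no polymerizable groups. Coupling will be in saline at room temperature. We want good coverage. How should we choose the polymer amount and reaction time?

Comments. Driving a reaction hard can overshoot, much as a hotter shock worsens the synchrony of heat-triggered DNA replication in flies. With zwitterionic brushes, the danger is unrestricted growth from the gel, which builds micrometre layers that worsen fibrosis, probably through roughness.

That requires chains that can lengthen. These are already finished, and each can attach only once, so extra reagent or time merely fills the available sites with short chains. The usual generous coupling is appropriate.

1. Use a severalfold excess of polymer over accessible azide.
2. Agitate overnight, then wash away unbound chains.
3. Confirm attachment by surface phosphorus and proceed with the implant comparison.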